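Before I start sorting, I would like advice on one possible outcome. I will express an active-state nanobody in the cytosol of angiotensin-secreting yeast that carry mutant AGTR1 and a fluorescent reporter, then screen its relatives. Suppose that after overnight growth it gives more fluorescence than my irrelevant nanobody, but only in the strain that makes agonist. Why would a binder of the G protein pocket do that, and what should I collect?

That is how these nanobodies behave with mutant AGTR1: stimulated output climbs roughly two- to tenfold or more, while basal output stays put. They increase surface receptor, and bigger increases accompany stronger signaling. The cause remains open, however. Chaperoning may outweigh competition with G protein, or the receptor may capture scarce agonist better. An active-state nanobody against adenosine A2A inhibits, so always measure the direction.

Compare your two nanobodies at zero, intermediate and maximal agonist, correcting for density. If the increase holds, collect bright cells to find similar relatives.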